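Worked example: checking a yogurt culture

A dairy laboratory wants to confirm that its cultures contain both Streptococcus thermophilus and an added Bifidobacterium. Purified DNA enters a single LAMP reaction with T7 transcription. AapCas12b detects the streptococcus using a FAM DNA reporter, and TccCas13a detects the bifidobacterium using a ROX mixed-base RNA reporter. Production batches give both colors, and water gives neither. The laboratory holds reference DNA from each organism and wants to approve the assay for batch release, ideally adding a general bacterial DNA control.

These readings do not yet establish that the bifidobacterium is present. Streptococcal DNA activates AapCas12b, which can cut the mixed-base RNA reporter as well as its own. A batch lacking the probiotic could therefore pass, while water, which activates nothing, stays dark. This interference is not seen everywhere and must be checked locally.

1. Put abundant streptococcal reference DNA alone into the full assay and compare ROX with water. This result governs the design. Then try each activated enzyme on each reporter at assay temperature, with matching blanks. For Cas12b, use roughly 100 nM enzyme and guide plus 1 µM reporter in amplification buffer. If the channels prove independent, the original pairing can stay.

2. If crosstalk raises ROX, detect the bifidobacterium with HheCas13a and a poly(U) reporter, which AapCas12b leaves intact. Use poly(T) for the streptococcus. Adopt HheCas13a only after primer and guide screening yields a clear single-tube signal, as it may give none.

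3. In that redesign, confine TccCas13a and its reporter to the bacterial control, using three distinct dyes. Cas12b lighting the control is tolerable because streptococcal DNA itself demonstrates that bacterial DNA was recovered. Three dark channels mean an invalid test. Reduce the poly(U) concentration if TccCas13a cuts it noticeably.

4. Initially incubate for an hour at 56 °C, using 80 nM of each enzyme–guide complex. Supply poly(T), poly(U) and mixed-base reporters, as applicable, at 4, 1 and 2 µM respectively.

5. Test water, individual targets and every combination, using synthetic templates to separate the control target from the others. Subtract water readings and scale each channel to its largest corrected signal. The streptococcal target must leave the bifidobacterium channel flat. A rise that depends on activated Cas12b and remains without Cas13a calls for another reporter.

Experience with three channels is slight. Crude yogurt and scarce bifidobacteria among plentiful streptococci both need separate validation. Repeat the reporter tests after changing the buffer, temperature or Cas12 enzyme.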